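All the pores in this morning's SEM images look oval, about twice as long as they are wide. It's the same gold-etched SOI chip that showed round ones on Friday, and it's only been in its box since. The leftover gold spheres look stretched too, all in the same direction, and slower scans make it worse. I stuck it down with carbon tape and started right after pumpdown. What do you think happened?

This is almost certainly sample drift, and your pores are still round. Carbon tape creeps after pumpdown, and slower scans give the chip longer to move, stretching pores and gold alike.

1. Let the chip settle under vacuum for 30 to 60 minutes, then reimage. To confirm drift, take two fast frames a minute apart and look for a shift.
2. If the image jumps, or distortion grows with exposure, suspect charging, since the buried oxide isolates the top silicon. Ground the top surface with a metal clip and lower the beam current.
3. If steady drift persists, remount with clips or thoroughly dried silver paint.

If you need images now, align and average several fast frames. Check that the gold spheres look round before measuring any pores.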